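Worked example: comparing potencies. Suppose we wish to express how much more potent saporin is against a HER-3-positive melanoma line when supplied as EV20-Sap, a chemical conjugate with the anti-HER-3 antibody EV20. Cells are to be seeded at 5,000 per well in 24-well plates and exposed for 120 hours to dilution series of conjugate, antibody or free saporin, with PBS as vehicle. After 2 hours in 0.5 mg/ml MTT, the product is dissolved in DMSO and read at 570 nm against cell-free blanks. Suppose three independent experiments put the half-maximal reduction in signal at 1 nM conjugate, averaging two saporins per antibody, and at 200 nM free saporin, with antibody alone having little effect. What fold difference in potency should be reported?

Report that saporin is about 100-fold more potent when supplied as EV20-Sap, stating that the comparison is per mole of saporin.

The two concentrations must first be put on the same basis. Each conjugate molecule carries an average of two saporins, so 1 nM conjugate supplies 2 nM saporin. Free saporin needs 200 nM to produce the same half-maximal effect, and 200 divided by 2 is 100. Dividing 200 by 1 gives 200-fold, which is correct per molecule of conjugate, but credits the delivery method with a factor of two that comes simply from carrying two payloads.

One might wonder whether chemical coupling has obstructed some of the antibody's binding sites, leaving the conjugate less able to recognise HER-3 than unmodified EV20. That can happen, but it would not alter this calculation. The 1 nM value was measured with the conjugate as actually made, so any loss of binding is already included in it. Such a loss would mean that a better-preserved conjugate might be more potent still, and it could not create a false advantage over free saporin. Nothing in the ratio assumes that the conjugate and the parent antibody have equal affinity.

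The rest of the comparison is like for like. Both agents are tested on the same line, at the same seeding density, for the same 120 hours and with the same readout. Antibody alone has little effect, so the gain is reasonably attributed to improved delivery of saporin. MTT reports the metabolic activity of the cells remaining in the well, so these values describe the combined effects of killing and growth inhibition.

A suitable statement is: "EV20-Sap reduced the MTT signal half-maximally at 1 nM (2 nM saporin equivalents), compared with 200 nM for free saporin, an approximately 100-fold increase in potency on a saporin basis (three independent experiments)."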